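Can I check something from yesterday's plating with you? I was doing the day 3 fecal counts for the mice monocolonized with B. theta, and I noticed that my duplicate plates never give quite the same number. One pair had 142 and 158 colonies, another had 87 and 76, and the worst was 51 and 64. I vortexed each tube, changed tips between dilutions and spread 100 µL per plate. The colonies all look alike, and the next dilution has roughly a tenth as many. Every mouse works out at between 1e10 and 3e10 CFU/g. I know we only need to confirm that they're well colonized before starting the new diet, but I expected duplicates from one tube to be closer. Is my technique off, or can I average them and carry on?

Your technique looks fine, so average them and carry on. Those differences are what you'd expect from chance alone.

Even a perfectly mixed tube delivers a slightly different number of cells in each 100 µL. The standard deviation of a colony count is about its square root, so plates averaging 150 typically vary by about 12 either way, and plates averaging 58 by about 8. Your worst pair, 51 and 64, sits comfortably within that scatter. It only looks worse because the same effect is proportionally larger at low counts. The tenfold drop at the next dilution is also a good sign that your dilutions are working.

Use 150, 81.5 and 57.5 for those pairs, correct for dilution, plated volume and pellet weight as usual, and record one value per mouse to two significant figures. For future counts, a handy check is that duplicates should usually differ by less than twice the square root of their sum. That allows about 21 for your worst pair, which differs by 13. About one pair in twenty will miss that mark by chance, so only repeated misses deserve attention.

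At 1e10 to 3e10 CFU/g, your mice are well colonized with B. theta and ready for the new diet.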